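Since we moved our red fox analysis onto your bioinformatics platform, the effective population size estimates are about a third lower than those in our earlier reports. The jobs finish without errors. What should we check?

Check first for changed settings, especially the rare allele cutoff, mating model and estimator version. With the linkage disequilibrium method, moving the cutoff from 0.01 to 0.05 can lower Ne noticeably, while switching from monogamy to random mating roughly halves it.

The quickest test is to run an old input file on the platform with the original settings entered explicitly. If the old estimate returns, restore the current settings and input one at a time. Compare retained animals, loci and population labels, since duplicates, extra littermates or pooled sites can all lower Ne. For SNPs, also compare linkage pruning and any chromosome correction.

If identical inputs and settings still disagree, send support both logs, the software versions and the input file. Before reporting a trend, rerun all years through one pipeline.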